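Antibody capture from purified yeast DNA is meant to find places where RNA has paired with DNA. Yet it can miss these hybrids at a newly activated gene while finding them at a steadily active control. The new ones probably fall apart during preparation.

Similarly, microscopists use a protease to let antibodies into schistosome larvae. Tubulin staining often vanishes from the nerves, probably because the binding sites are digested, while excretory cilia stay brilliant. Each time, a hardy survivor hides the loss of something delicate.

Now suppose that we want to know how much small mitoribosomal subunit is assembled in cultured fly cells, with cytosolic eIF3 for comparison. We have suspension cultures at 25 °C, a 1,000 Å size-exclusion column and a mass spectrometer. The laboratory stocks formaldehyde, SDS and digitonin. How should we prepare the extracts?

Whatever we choose, the contacts we want to count must last through extraction, and the least secure will go first. If we fix and then dissolve in SDS, the detergent acts as our DNA purification or our protease. Our eIF3 could persist like the control gene or the cilia, while the mitoribosome scatters and we call it unassembled.

Why suspect that particle? In human cells, even 6% formaldehyde for 30 minutes leaves its proteins running as monomers, probably for lack of crosslinks. Fixation that holds cytosolic complexes can fail in the mitochondrial matrix, although in flies this needs checking.

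So begin with a native extract. Alongside it, titrate formaldehyde, blotting for a known complex from each compartment, and separate the fixed material in SDS. If the subunit is whole natively but its proteins elute at monomer mass after fixation, measure it natively.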